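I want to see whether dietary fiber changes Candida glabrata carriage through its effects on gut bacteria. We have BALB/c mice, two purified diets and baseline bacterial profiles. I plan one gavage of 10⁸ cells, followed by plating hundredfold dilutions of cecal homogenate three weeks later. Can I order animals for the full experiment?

Blank plates could make you call colonized mice negative. Without antibiotics, chow-fed C57BL/6J mice can carry just 10³ CFU/g of cecum at three weeks. Even that comes from one facility, and elsewhere clearance can take only days, for unknown reasons.

First pilot your mouse strain on both diets, across several cages. Use plain water, because antibiotics would disturb the bacteria you are studying. Plate undiluted stool homogenates regularly and cecum on day 21, aiming to detect 200 CFU/g or less. Scale up if most mice plateau and stay positive while saline controls remain negative. Be prepared for real clearance.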